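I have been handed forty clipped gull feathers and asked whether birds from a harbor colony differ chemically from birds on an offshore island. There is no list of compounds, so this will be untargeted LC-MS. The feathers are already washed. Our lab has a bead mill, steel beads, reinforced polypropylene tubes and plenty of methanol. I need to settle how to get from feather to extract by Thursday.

The usual approach is to grind and extract in one tube, but steel beads scratch the plastic, and methanol then draws contaminants from the damaged wall, reinforced or not. These can suppress the ionization of feather compounds. Blank filtering would delete the extra peaks without bringing back the ones I had lost.

So I will vacuum-dry the feathers to constant mass, mill them dry, and tip the powder, without beads, into a clean, tared tube. I won't scrape or rinse the old one. Methanol goes in only after I have weighed the powder. Some will stay behind, which I can correct for by dividing every intensity by the mass transferred.

Blanks will go through milling, a mock transfer and extraction, and I will drop features below three times their blank intensity. The evidence for transferring is thin, and feathers are only a plausible extension from hair. I will therefore compare feature counts and total signal in transfer blanks and in blanks extracted in their milling tubes.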